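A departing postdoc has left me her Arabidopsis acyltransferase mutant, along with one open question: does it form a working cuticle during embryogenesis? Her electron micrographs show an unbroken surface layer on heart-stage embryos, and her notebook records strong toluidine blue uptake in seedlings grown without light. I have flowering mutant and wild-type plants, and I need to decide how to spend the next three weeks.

I should stain embryos dissected once they have expanded fully, before the seeds dry. Her seedlings may have become leaky only after germination, and an unbroken layer in a micrograph doesn't prove a seal. Heart stage is also too young for dye, as wild-type permeability only starts dropping near mid torpedo. I'll date the flowers, confirm matching stages, and immerse undamaged embryos of both genotypes in 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20 for one minute. After five washes in tap water, bluer mutants beside largely unstained wild type would indicate a faulty embryonic barrier.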